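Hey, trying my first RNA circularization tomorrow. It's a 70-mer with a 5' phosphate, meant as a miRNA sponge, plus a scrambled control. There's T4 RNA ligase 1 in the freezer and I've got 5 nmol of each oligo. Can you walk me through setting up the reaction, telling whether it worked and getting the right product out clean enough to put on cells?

Use 1 nmol of each oligo (both need a 3' hydroxyl). Heat to 90°C in water for two minutes, then chill. Ligate at 1 µM to limit multimers, in ligase buffer with 50 µM ATP, 0.3 U/µL ligase and RNase inhibitor, for two hours at 25°C. Ethanol precipitate.

Run an aliquot beside unligated oligo on 12% urea PAGE, with and without RNase R. Look for a new, resistant band, usually above the linear. Dimer circles also survive, so take the fastest resistant product. If ligation is poor, try 16°C overnight, then a DNA splint with RNA ligase 2.

Gel purify the rest using brief UV shadowing. Elute overnight in 0.3 M sodium acetate, filter, precipitate, wash twice with 70% ethanol and resuspend in water. Recheck for nicking before transfecting.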